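When does "nothing changed" count as evidence? Cell biologists separate two cell populations with a fine-pored membrane to ask whether lipid passes between them without contact. Sometimes none appears to, although unfiltered medium from the donors transfers it. The membrane possibly holds back large lipid carriers, making contact seem essential when it is not.

The general difficulty is that an agent stopped on its journey produces the same reading as one that arrives and does nothing.

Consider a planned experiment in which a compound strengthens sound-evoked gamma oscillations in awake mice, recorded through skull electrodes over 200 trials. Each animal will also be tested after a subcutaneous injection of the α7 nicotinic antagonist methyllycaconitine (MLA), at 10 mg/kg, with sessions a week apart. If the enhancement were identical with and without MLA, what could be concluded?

This inference also rests on an unverified crossing, and poor passage would mimic a true negative. MLA is the travelling material, the blood–brain barrier is the membrane, and brain receptors are the recipients. Receptors left free could sustain the whole enhancement, which would then be mislabelled as independent of α7. Averaging more trials would not help.

The result would be inconclusive, because this dose may occupy only about 16% of mouse brain α7 receptors. Experience with MLA is mixed across laboratories, and its adequacy for this recording needs checking. Measure forebrain radioligand binding in about four separate mice per dose, at the time when recording would occur. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Repeat the recordings with a nearly saturating blocker, such as NS-6740, which reaches about 98% at 10 mg/kg subcutaneously, and include sessions with the blocker alone.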